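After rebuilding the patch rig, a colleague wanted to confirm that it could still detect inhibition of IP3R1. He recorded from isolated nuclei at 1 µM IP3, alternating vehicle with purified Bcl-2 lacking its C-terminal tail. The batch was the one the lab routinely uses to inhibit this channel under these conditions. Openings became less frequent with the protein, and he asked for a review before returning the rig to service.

His check is appropriate, and the ordinary reading stands.

A deleted tail causes trouble when someone takes a shortened protein's lack of effect as evidence about the whole molecule, particularly when the deletion was justified by a relative. Bcl-xL is the cautionary example, since it can fold well without its anchor yet fail to inhibit IP3R1. Testing it would call for full-length material, a mass check and an independent membrane assay.

Here the reagent is purified Bcl-2, from a batch already known to inhibit this channel in this assay. Nothing has been borrowed from another family member, and there is no missing effect to explain. Making full-length protein would add nothing to an equipment check.

He should finish as usual by calculating open probability for each patch, comparing protein with vehicle using patches as replicates, and confirming that noise and baseline activity are within the lab's normal range. If they are, the rig can return to use. The log should name the construct and batch.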